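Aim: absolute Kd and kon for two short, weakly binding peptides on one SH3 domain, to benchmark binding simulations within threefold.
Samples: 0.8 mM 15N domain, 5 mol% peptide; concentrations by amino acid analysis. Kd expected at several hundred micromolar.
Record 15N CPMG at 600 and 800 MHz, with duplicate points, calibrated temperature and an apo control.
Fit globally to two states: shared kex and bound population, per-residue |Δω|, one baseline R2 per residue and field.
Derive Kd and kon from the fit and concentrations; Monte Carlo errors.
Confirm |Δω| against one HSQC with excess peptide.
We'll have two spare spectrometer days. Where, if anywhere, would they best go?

At 5 mol% you have 40 µM peptide, and with 800 µM domain most of it is already bound. For a Kd of 300 µM, about 29 µM is in complex and 11 µM is free, giving a bound protein population of 3.6%. You never observe that free peptide. You get it by subtraction, and both Kd and kon depend on it. A Kd of 100 µM would give a population of 4.4%, and 900 µM would give 2.3%, so overestimating the population by about a quarter uses up your whole threefold allowance.

Amino acid analysis should keep the totals accurate enough, the apo control addresses the domain's own exchange, and temperature calibration keeps the fields comparable. The harder step is extracting the population from the dispersions. With a plausible kon of ten to a hundred million per molar per second, these peptides would leave at roughly 3,000 to 30,000 per second. A 1 ppm nitrogen shift is only about 500 radians per second at 800 MHz, so fast exchange is likely. There the curves can give kex, if it is within reach, but population and squared shift difference appear only as a product. A second field or more residues won't separate them, and Monte Carlo errors around one minimum could look misleadingly reassuring.

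Your HSQC could supply the missing scale if it represented fully bound protein. However, even 2 mM peptide with 0.8 mM domain gives only about 82% saturation at this Kd. Treating those shifts as endpoints would inflate the population by about half.

Spend the two days on HSQC titrations, one per peptide, using about 0.1 mM domain in the same buffer at the same temperature, with ten or so points reaching several millimolar. Fit Kd and the endpoint shifts together, allowing for ligand depletion. Then constrain the CPMG fits with those values and calculate kon as koff divided by Kd. If exchange proves too fast to define kex, report the titration Kd and a lower bound on kon.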